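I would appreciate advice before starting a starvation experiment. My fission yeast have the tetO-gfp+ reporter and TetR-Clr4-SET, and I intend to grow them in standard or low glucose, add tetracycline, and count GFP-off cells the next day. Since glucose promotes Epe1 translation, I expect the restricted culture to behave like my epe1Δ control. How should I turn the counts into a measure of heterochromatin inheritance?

A next-day off count reflects how deeply cells were silenced, how often they divided, and how well they maintained that state. Deleting epe1 leaves initial silencing intact. Low glucose, like git3Δ, appears to weaken it at this reporter, even while increasing spreading at a native boundary. It also slows growth, so your endpoint could be biased in either direction.

Evidence for the weaker start is limited, so measure it yourself. Before adding drug, overlay full distributions from both media with an unsilenced control, gating at the 99th percentile of GFP-negative cells.

If they match, calculate final off fraction divided by initial off fraction, and compare at equal doublings as well as equal times. If they differ, report weaker initial silencing and leave inheritance open. That ratio cannot make different starting chromatin equivalent.

To test Epe1 function separately, use ade6+ just outside the mating-type boundary. After six hours in 0.1% glucose with 3% glycerol, expect wild-type expression to fall by about half, and measure Epe1 protein alongside it. This addresses spreading only.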